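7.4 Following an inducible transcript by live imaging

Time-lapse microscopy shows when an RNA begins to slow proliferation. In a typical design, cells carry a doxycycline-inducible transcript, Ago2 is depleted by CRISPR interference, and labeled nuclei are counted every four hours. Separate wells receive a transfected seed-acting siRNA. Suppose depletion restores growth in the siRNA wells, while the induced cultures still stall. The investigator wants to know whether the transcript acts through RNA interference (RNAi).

Put the positive controls in the same inducible vector. Use at least two known seed-acting shRNAs and a scrambled hairpin, selected and induced like the transcript. Confirm expression, then compare growth with scrambled separately in depleted and undepleted cells.

The siRNA wells are insufficient because Ago2 loss can disable transfected RNAs while sparing expressed ones. Continued stalling argues against RNAi only if depletion rescues the shRNA cultures. Otherwise, RNAi is neither excluded nor established. Findings differ among laboratories, so compare both delivery routes in your own cells.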